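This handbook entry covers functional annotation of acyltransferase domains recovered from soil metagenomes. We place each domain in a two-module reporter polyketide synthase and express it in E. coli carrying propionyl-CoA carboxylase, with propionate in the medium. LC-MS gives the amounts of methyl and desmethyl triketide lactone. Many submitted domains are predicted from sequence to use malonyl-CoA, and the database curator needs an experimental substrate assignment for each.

1. Equip the host to make malonyl-CoA from fed malonate before assigning any substrate. Integrate Rhizobium trifolii matC, the importer, and matB, the ligase, at a neutral site under lacUV5. Native malonyl-CoA is scarce while propionate boosts methylmalonyl-CoA, so a correctly predicted malonyl domain can give mostly methyl lactone. Malonate does little without these genes.

2. Prepare hosts with and without matBC, each to be grown with and without malonate. The desmethyl/methyl ratio is roughly module selectivity times [malonyl-CoA]/[methylmalonyl-CoA], so a single condition confounds enzyme and supply.

3. Grow in rich defined medium to an OD600 of 0.6 and cool to 18 °C. Add 0.1 mM IPTG, 20 mM propionate and, where assigned, 20 mM neutralized sodium malonate. Incubate for six days. Always include propionate, because the reporter's other module needs it.

4. Leave native malonyl-CoA synthesis intact. Deleting bioH and withholding biotin is unnecessary and would also disable propionyl-CoA carboxylase.

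5. To adjust the dose, titrate malonate at constant propionate. Follow both titre and cell density, because high doses slow growth.

6. Enter both absolute titres, their molar ratio, the host and the feed. Check for a desmethyl increase that requires matBC and malonate, since losing methyl product also improves the ratio. Shifts can exceed a hundredfold, but evidence across domains is thin, so include a known malonyl domain as a reference.

7. If the ratio hardly changes, verify that malonyl-CoA increased, because the supplementation may have failed. Use LC-MS or a parallel culture expressing RppA, whose product flaviolin absorbs at 340 and 520 nm. If it did increase, consider specificity, folding or ketosynthase gatekeeping.

8. Annotate from the supplemented cultures and name the reporter, because the result reflects the whole module. Mark predicted malonyl domains tested only with propionate as undetermined.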